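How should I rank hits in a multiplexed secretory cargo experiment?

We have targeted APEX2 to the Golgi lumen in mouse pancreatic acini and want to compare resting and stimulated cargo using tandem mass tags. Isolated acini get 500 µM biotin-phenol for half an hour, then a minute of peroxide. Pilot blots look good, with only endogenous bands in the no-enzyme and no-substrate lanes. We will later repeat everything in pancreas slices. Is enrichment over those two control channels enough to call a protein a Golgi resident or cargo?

A list ranked that way could assign proteins to the Golgi that were actually labelled at the plasma membrane or in extracellular matrix. In tissue, your dose can deposit most of the biotin micrometres from the enzyme. The likely reason is that surplus radicals exhaust nearby targets and diffuse to other reactive surfaces. Proteins labelled there will be handsomely enriched over both controls, because their labelling also depends on APEX2 and substrate.

The most useful thing you can do is reduce radical production, guided by microscopy, before filling any channels.

1. Prepare acini with 500, 50, 20, 10 and 5 µM biotin-phenol. Hold loading at 30 minutes and the reaction at one minute in 1 mM peroxide. Include the lowest doses, since even a few tens of micromolar can be excessive for a secretory compartment.
2. Quench, fix and stain for both APEX2 and biotin. Take stacks through entire acini and measure how far apart the two signals peak. If the Golgi looks dim, examine the cell surface and matrix before adding substrate.
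3. Compute R = (Golgi intensity − background) / (matrix intensity − background) in the biotin channel, cell by cell. Inspect the plasma membrane too, because a dark matrix does not exclude stray labelling there.
4. Select a dose with high R, biotin centred on the Golgi and signal you can detect in every preparation. If labelling still spreads, try a 15-second reaction.
5. To identify a bright outer rim, treat labelled, fixed acini with 0.05% collagenase for 30 minutes. Matrix signal should disappear, and higher laser power may then reveal local labelling.
6. Verify the chosen condition in resting and stimulated acini, and titrate afresh for slices.

This advice rests on a little HRP imaging and carries over to APEX2 through shared chemistry. A cleaner protein list has not been demonstrated, so confirm important hits by staining.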